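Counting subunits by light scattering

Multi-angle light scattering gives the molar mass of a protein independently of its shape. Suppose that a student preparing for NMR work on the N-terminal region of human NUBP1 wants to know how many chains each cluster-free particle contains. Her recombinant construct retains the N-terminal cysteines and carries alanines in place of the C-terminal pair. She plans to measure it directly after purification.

The direct measurement is sound. Purified size can mislead when cysteines form a site between subunits: wild-type NUBP1 can be isolated as a nearly cluster-free dimer, and its apo monomer is established through chelation, mutation and cluster add-back. The student's substitutions remove the site that this pairing needs. Her variant folds as a monomer and remains one even when its N-terminal site holds a cluster. She should therefore measure the untreated sample, divide its molar mass by that of one chain, and report the result as the subunit count.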